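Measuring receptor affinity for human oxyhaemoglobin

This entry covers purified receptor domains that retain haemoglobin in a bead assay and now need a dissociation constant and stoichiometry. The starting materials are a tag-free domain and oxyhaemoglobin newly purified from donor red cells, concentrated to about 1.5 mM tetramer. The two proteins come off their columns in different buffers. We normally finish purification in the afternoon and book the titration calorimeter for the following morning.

1. Check whether the receptor depends on disulphide bonds. If it does, use step 6 without reductant, because reduction could inactivate it.

2. Dialyse both proteins overnight at 4 °C against excess PBS with freshly added 1 mM β-mercaptoethanol (70 μL neat per litre). This step matters most. In plain buffer, oxyhaemoglobin above about 1 mM tetramer can leave the pair unable to bind, probably because autoxidation produces superoxide and peroxide that attack surface residues. Neither cold storage nor a normal haem spectrum guarantees intact side chains.

3. Save the dialysate for every dilution and blank, since mismatched buffers generate heat.

4. Load about 1.3 mM tetramer (5.2 mM haem) into the syringe and 130–200 μM receptor into the cell. Use 2 μL injections at 25 °C. These conditions suit low-micromolar binding.

5. Subtract an entire haemoglobin-into-dialysate titration before fitting, because dilution splits tetramers and gives its own signal. One receptor per αβ dimer corresponds to 0.5 tetramers per receptor.

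6. Cross-check in reverse, which avoids storing concentrated haemoglobin. Gel-filter both proteins into one buffer, promptly inject 600–800 μM receptor into 20–40 μM haemoglobin, and subtract a receptor-into-buffer run. Affinities may differ roughly twofold between directions, and receptor solubility may prevent saturation.

7. If a trace matches its blank, review the handling first. Concentrated stock left overnight unprotected makes the result inconclusive. Begin again with fresh, protected proteins, as adding reductant later may not restore them.

8. Test a known binder against the suspect and protected haemoglobin. Binding to only the latter implicates handling. This check matters because the reductant advice rests on limited, qualitative evidence, and oxidation has not been measured directly. EDTA and other reductants are unproven substitutes.

9. Only then change the temperature, in case the binding enthalpy is near zero. Confirm any negative by pull-down or NMR, since weak binding can disappear beneath the haemoglobin dissociation heat.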